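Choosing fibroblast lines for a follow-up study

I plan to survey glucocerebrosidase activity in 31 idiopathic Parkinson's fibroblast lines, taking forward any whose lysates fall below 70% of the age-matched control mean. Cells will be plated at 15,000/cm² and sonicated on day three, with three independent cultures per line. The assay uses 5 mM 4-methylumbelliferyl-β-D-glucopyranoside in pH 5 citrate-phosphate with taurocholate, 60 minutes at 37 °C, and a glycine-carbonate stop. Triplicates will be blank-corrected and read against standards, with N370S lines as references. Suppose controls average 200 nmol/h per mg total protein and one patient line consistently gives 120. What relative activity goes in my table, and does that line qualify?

I get 120 divided by 200, or 60%, against a cutoff of 140 nmol/h per mg. Before accepting that, I want to know whether anything differs between patient and control lysates that the ratio wouldn't cancel.

Lysosome content could differ, since total protein doesn't correct for it. To explain the whole gap, this line would need about 40% less lysosomal material per milligram. Matched plating density and harvest day make a culture artefact that large unlikely, especially across three independent cultures. An inherent lysosomal shortage is possible, but the line would still have low activity per milligram, which is the selection criterion. That is a question about mechanism for the follow-up, where hexosaminidase activity or LAMP1 would help.

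I also wonder about non-lysosomal GBA2 cleaving the same substrate, since a buffer blank wouldn't remove that signal. However, acidic pH and taurocholate strongly favour the lysosomal enzyme, so its contribution should be small. Moving 60% up to 70% would take a 20 nmol/h per mg error, far more than I'd expect from that source.

I would enter 60% of the age-matched control mean, a 40% reduction, and take the line forward because it qualifies.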